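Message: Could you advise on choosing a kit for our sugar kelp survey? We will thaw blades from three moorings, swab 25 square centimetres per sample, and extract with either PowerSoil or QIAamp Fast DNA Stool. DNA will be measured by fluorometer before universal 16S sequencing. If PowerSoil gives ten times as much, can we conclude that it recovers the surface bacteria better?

Reply: You would be ranking methods by a total, when only one component of the mixture is useful. A harsher process can raise such a total by extracting the wrong component, and quantity says nothing about impurities that block the next reaction.

Your fluorometer counts algal and bacterial DNA alike. Swabs probably collect the contents of ruptured kelp cells, and bead-beating kits can carry over more chloroplast DNA. Alginate may also inhibit PCR. The apparent winner could therefore give you fewer usable sequences.

For kelp, put inhibitor removal ahead of yield. The QIAamp kit can sequence well from almost undetectable DNA. Change the collection too, because washing thawed blades can bring chloroplast reads down to roughly 5–10%. Agitate 1.5–5 g for two hours at 25 °C in sterile phosphate-buffered saline with a detergent–enzyme blend, 1% BFR Peroxyvir. Sediment the debris at 300 × g for 15 minutes, then harvest bacteria from the liquid at 10,000 × g for 10 minutes. Try each kit in triplicate with reagent blanks, and choose by undiluted amplification, bacterial read count, chloroplast fraction and taxa shared among replicates.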